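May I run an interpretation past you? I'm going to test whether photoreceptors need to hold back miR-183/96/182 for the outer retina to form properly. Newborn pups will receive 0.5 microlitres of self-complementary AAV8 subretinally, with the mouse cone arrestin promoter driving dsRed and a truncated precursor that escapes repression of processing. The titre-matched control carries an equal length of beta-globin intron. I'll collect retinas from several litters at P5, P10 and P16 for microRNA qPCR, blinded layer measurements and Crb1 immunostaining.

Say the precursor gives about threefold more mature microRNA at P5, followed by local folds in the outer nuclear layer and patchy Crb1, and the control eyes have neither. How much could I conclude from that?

A newborn photoreceptor first experiences a brief detachment and viral entry. Injection injury can cause folds, but control cells undergo the same detachment, capsid load and dsRed expression, and those retinas stay flat. Over the next few days, the self-complementary genome supplies the precursor, and the P5 measurement confirms excess microRNA while outer retinal junctions are maturing. The control lacks a hairpin, so overload of the microRNA machinery is conceivable, but a threefold rise from a low neonatal baseline makes it unlikely.

A neighbouring progenitor or future Müller cell might also take up virus, which matters because Müller glia express Crb1. To drive the phenotype, it would need substantial, sustained expression from a photoreceptor promoter, while divisions dilute its episomes. Subretinal AAV8 at this age favours photoreceptors, so leakage into immature rods is much more plausible than a dominant glial effect. The dsRed in the planned sections can confirm this.

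The result would support the conclusion that premature excess of miR-183/96/182 in photoreceptors is sufficient to disturb outer retinal architecture, and hence that normal early restraint matters. It would not establish a cone-specific effect or direct targeting of Crb1, whose patchiness could either cause or follow the folding.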